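Codon-optimized GFP almost lacks the codon matching one scarce threonine transfer RNA. Yet supplying more of that RNA to human cells can raise GFP output, possibly because it reads other threonine codons. A target protein's response, divided by GFP, then looks too small.

In a cell assay where two reporter genes compete for a polymerase, extra polymerase can improve the weaker reporter's score while lowering its output. The score's reference, that reporter tested alone, falls too. In both cases, the treatment alters the yardstick.

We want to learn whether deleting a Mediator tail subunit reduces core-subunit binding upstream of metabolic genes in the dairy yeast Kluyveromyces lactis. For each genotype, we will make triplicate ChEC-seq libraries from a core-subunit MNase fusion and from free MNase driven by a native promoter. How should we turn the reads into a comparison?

The tempting reference lives in the altered cells, so any response of its own would enter the score in reverse.

- **Treatment:** the deletion corresponds to extra transfer RNA or polymerase.
- **Outcome:** fusion cleavage corresponds to target or competing-reporter output.
- **Reference:** free MNase corresponds to GFP or the lone reporter.

In Saccharomyces cerevisiae, a deletion can increase free-MNase expression and cutting, making retained binding look lost even after depth scaling. That is grounds for checking K. lactis.

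Blot both proteins and overlay the scaled control tracks. If either check shows a genotype difference, normalize within each library. Sum the 500 bp upstream of each transcription start (U) and the 500 bp centered on its end site (T), first verifying that ends are open and free of Mediator in both strains. Compare log2(U/T) across predefined gene sets. Score free MNase separately, where it should give low, similar values.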